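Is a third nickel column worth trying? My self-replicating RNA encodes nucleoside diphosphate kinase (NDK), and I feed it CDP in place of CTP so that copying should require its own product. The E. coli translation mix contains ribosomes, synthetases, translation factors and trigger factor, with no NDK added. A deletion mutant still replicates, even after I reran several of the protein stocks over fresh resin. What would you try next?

The trigger factor in your recipe stands out. It can retain high host NDK activity however well the same procedure cleans other proteins, so another column may achieve little. Leave it out, since translation works without it.

Give all the other tagged proteins two stringent affinity passes, and wash the ribosomes twice with buffered 0.33 M KCl and 1% Triton X-100 before returning them to low salt. Expect to lose some protein yield. Only one laboratory's preparations support this, so confirm that your deletion mutant now needs added NDK mRNA.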